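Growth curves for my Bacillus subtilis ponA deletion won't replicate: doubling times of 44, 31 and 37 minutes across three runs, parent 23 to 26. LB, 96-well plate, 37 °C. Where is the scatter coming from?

My best bet is variable magnesium in the LB, with inoculum history next. Cells lacking PBP1 need more divalent cations than the parent, and LB supplies a low, uncontrolled amount, so small differences can affect the mutant alone. I'd consider these causes in order.

1. The medium may differ between runs. Use one batch of LB and one water source throughout, and compare it with and without 10 mM MgSO4. Magnesium partly masks the phenotype, so keep both conditions if you want to report the defect.

2. The inoculum may contain varying numbers of dead cells, since B. subtilis lyses readily in stationary phase. Grow a fresh colony to an OD600 of 0.2 to 0.4, then dilute to about 0.005 in warm medium.

3. Suppressors may be taking over, particularly in the 31 minute run. Streak from the freezer onto LB with magnesium, and use three separate colonies per experiment.

4. The measurement may be adding noise, because clumping and lysis distort OD. Use 150 µl per well with continuous shaking, fill the outer wells with water, and read every five minutes. Subtract blanks and fit the same log-linear window each time, roughly 0.02 to 0.15.

First, replot your existing curves on a log scale and refit them over that window, which may remove some scatter immediately. Then run one plate with three colonies per strain, each from both overnight and exponential starters, with and without magnesium. Include the earlier LB batches if you still have them.

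Differences between batches that vanish with magnesium implicate the medium, while differences between starters implicate the inoculum. A colony that stays fast after restreaking probably carries a suppressor. It also helps to streak the final wells on plain LB and look for unusually large colonies.

If the scatter persists, use 20 ml cultures in 250 ml baffled flasks, and check the cells by phase contrast for lysis.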